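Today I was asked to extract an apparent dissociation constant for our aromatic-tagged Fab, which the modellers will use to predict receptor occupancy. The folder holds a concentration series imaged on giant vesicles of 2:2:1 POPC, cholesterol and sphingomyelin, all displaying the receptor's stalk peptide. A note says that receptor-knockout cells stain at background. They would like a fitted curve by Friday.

Fitting these images would assume that all the rim signal comes from peptide. The knockout cells cannot tell me that, since their glycocalyx probably keeps the tag away from lipid. My vesicles are bare, and cholesterol's small headgroup probably exposes hydrophobic sites. I could be handing over lipid affinity labelled as receptor affinity.

So I first need peptide-free vesicles with 0 to 5 mol% DSPE-PEG2000 as a substitute coat, keeping the other lipids in proportion. I'll use the highest Fab concentration in the series and measure equatorial intensity over background on at least 20 vesicles each. I want the least PEG that makes tagged and untagged Fab read alike, which I expect near 3 mol%.

Then I'll repeat the series on that formulation, adding one peptide per 250 lipids before electroformation. Blank and alanine-mutant vesicles must stay dark. Coated POPC with epitope will be my positive control.

This approach has little evidence behind it and need not reproduce cellular affinity, so I'll request a titration on receptor-positive cells before anyone models occupancy.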